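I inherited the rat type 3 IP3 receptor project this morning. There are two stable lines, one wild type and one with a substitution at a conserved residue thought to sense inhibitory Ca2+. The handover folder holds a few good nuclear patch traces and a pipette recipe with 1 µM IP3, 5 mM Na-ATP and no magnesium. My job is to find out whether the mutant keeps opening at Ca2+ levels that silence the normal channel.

I should compare the lines near this receptor's EC50 for free ATP, and make the inherited recipe my second condition. In type 1 receptors, saturating ATP can wholly conceal weakened Ca2+ inhibition, and adjusting IP3 does not expose it. Matching curves at 5 mM would leave my question open.

For type 1, I would use 100 µM ATP, close to its EC50 of roughly 150 µM. Subtypes differ in affinity, though, so I must first titrate ATP on wild-type channels at fixed IP3 and activating Ca2+.

At the resulting midpoint, I will record both lines without Mg2+, using 1 µM IP3 and free Ca2+ from 0.05 to 300 µM. Inhibition may move rightward, so I need the 30, 100 and 300 µM points, and perhaps higher ones. Changing ATP also changes Ca2+ binding, which means recalculating my chelator mixtures and measuring them.

I am looking for normal activation with extra activity on the descending limb. I cannot assume that masking extends to rat type 3, but running both ATP levels will tell me.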